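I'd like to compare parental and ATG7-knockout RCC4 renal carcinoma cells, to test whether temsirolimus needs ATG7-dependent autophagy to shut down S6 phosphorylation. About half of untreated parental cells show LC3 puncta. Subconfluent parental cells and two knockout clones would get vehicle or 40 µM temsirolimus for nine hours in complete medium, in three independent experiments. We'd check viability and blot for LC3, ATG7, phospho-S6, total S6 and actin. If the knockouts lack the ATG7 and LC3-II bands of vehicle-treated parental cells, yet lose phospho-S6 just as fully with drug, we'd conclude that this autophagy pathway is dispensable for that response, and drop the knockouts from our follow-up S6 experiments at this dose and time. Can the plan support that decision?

My first concern is the dose. At 40 µM, temsirolimus is far above what it needs to inhibit mTORC1 through FKBP12, and it may also inhibit mTOR directly and stress cells in other ways. That could hide a contribution of autophagy to sensitivity at low doses. But the decision covers only this dose and time, so equal suppression would answer the question whichever route the drug takes. The same goes for any early delay in the knockouts that has disappeared by nine hours.

Could toxicity imitate suppression? Dying cells can lose phospho-S6, but viability is being checked, and total S6 and actin would expose loss of protein. The solvent could affect signalling too, but each line has its own vehicle comparison. Complete medium supplies amino acids and growth factors, and subconfluent cells are unlikely to exhaust it in nine hours, so I expect a good starting signal. A knockout with no phospho-S6 to lose would be obvious in its vehicle lane.

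Next I consider what the knockout does. ATG7 loss blocks LC3 lipidation, including lipidation outside conventional autophagy, and may cause cells to adapt. Those extra effects would complicate a difference between lines, but an intact response would still show that it can occur without ATG7. Two clones make a clonal quirk unlikely. ATG7-independent degradation could persist, but the claim doesn't cover it.

Is the pathway really present in one line and absent in the others? Puncta in half the parental cells don't establish flux, since they could reflect slow clearance or aggregates. However, parental LC3-II shows that lipidation operates, and losing both that band and ATG7 shows that the knockout disables it. The drug-treated lanes give a further chance to spot residual activity. A flux assay wouldn't change the inference.

None of these concerns undermines the limited conclusion, so I would run the plan as written. If both clones lose phospho-S6 as fully as parental cells across the three experiments, I would drop them from the S6 follow-up at 40 µM and nine hours.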